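Transwell conditions can reverse an apparent effect on migration

When you use a transwell assay to compare cells that may differ in cell-cell adhesion, the protocol can decide which line looks more motile. C4-2 prostate cancer cells overexpressing the adhesion molecule L1CAM migrate much less than controls in a dense, longer assay, but more than controls in a sparse, shorter one. Running only the usual dense overnight assay would lead you to conclude that L1CAM simply suppresses motility.

These cells tend to clump in ordinary culture, so they probably hold each other on top of a crowded membrane, although a secreted attractant building up in the upper chamber could also keep them there. The two protocols differ in both density and duration, so the reversal belongs to that combination.

Run both protocols side by side, each with its own control cells. In 24-well inserts with 8 µm pores, seed 2 × 10⁵ cells for the usual 16 hours, and seed 2 × 10⁴ cells for a shorter incubation. Choose that time by piloting both lines for an early point with countable migration. Lower the density and shorten the time together before varying either alone, and calculate the test-to-control ratio separately for each protocol.

If the ratios disagree, run both densities for the same time and inspect the upper surface before swabbing. A ratio that still shifts means density matters, and extra clumps in the dense test wells would fit adhesion without proving it. If the ratios now match, compare early and late times at one density to test duration. An early, sparse count could reflect faster attachment as well as faster movement, so confirm it with a method such as single-cell tracking before calling it individual motility.

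Don't assume that the reversal carries over to other lines, other adhesion molecules or natural L1CAM levels. A difference in adhesion does not always make the dense assay misleading. In PC3 prostate cancer cells, L1CAM knockdown reduces aggregation, yet it lowers migration in the dense assay and still does so with either fewer cells or a shorter incubation. The dense assay alone is enough when your cells have already given similar ratios across densities and times, or when your question is how many cells leave a crowded population.

Otherwise, if your manipulation changes adhesion or makes cells clump, add the sparse, short assay before concluding anything about motility. If the protocols agree, report the shared direction. If they disagree, report both and describe the effect as dependent on assay conditions.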